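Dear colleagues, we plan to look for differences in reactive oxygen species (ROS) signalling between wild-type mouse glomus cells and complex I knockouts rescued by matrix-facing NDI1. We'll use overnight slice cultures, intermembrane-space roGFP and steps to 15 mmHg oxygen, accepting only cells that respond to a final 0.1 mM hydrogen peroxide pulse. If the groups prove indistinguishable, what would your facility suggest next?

An unresponsive probe is the first thing most users would blame, but your peroxide criterion excludes it. We would look instead at the decision to exchange an enzyme while keeping the old observation point. A diffusible messenger carries no record of where it was made. If the incoming enzyme produces it in another compartment, enough may reach that point to conceal the change.

In your cells the messenger is probably peroxide. Hypoxia is thought to leave NDI1 short of oxidised ubiquinone, so that it passes electrons to oxygen in the matrix, and some of the product reaches your probe. That explanation is inferred, but intermembrane ROS does rise in both genotypes. Matching traces could lead you to abandon a real difference, or to spend more mice on a readout poorly placed to find it.

We suggest repeating the experiment with roGFP in the matrix, the compartment NDI1 faces. There the available evidence points to opposite responses, with a fall in wild type and a rise after rescue. Include unrescued knockouts, which should also show a fall. Wild type carrying NDI1 is no negative control, as it shows the rise too. Make sure that no GFP is coexpressed with the transgene, record each cell continuously, and subtract baseline F400/F484 from the hypoxic value after background correction. A positive change that reverses on reoxygenation, and appears only with NDI1, would show that the response has returned with a different distribution of ROS.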